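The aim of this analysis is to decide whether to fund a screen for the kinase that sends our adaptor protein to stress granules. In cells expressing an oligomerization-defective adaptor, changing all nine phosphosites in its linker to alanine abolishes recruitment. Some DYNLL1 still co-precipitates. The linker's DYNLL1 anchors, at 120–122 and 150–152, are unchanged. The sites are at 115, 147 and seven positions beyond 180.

A hasty verdict would credit a kinase for a defect that alanine alone could cause. DYNLL1 grips residues upstream of its anchors, and small losses at two motifs accumulate.

We will therefore protect residues 115–124 and 145–154, mutating only the seven distant sites. Separate constructs will change 115, 147 and both. We will compare binding and recruitment with parent and anchor-disabled controls, all oligomerization-defective. If binding and recruitment fall together, the screen waits for independent evidence of phosphorylation's role. Weaker binding by mutant than wild-type fragments, both unphosphorylated, would demonstrate direct damage.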